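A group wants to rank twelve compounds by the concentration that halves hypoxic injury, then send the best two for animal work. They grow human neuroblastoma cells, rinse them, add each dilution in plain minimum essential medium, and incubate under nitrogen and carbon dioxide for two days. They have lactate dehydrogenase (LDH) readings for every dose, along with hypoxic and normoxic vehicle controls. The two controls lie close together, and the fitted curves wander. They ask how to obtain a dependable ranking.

Start with the quantity being fitted. If H, N and D are percent LDH release for hypoxic vehicle, normoxic vehicle and hypoxic drug, then protection = (H − D)/(H − N). As H approaches N, noise dominates this ratio, and no fitting method can rescue it.

Now ask what makes H exceed N. Without oxygen, ATP comes from glycolysis, so its rate of change is roughly glycolytic supply − translation cost − other costs. A sustained deficit leads to membrane failure and LDH release. Serum stimulates translation, whereas resting cells in plain medium may balance their budget. This is the likely reason that serum removal can largely abolish injury. The ranking therefore needs a new exposure with full serum.

1. Equilibrate fresh complete medium containing 10% fetal calf serum under 95% N₂/5% CO₂ for about 15 hours. Add it to unstarved cells, with compound or vehicle, immediately before hypoxia.
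2. Before testing doses, pilot hypoxia and normoxia, with and without serum, at 24, 48 and 72 hours. Choose clear but incomplete injury. This check matters because the effect is known from one line, results vary between labs, and cutting serum increases hypoxic death in some non-neuronal tumour lines.
3. Serum contributes LDH to both sample and maximum, so subtract a matching cell-free blank from each: percent release = 100 × (sample − blank)/(maximum − blank). Growth differs, so each condition needs its own Triton-lysed maximum wells.
4. Confirm the deficit by measuring ATP per unit protein at about 12 hours. Include 5 µg/mL cycloheximide, which should protect by removing the translation cost.
5. Fit protection against concentration and rank the compounds by the dose giving 50% protection.

The same budget predicts that other compounds slowing translation will protect, so measure protein synthesis for the leaders before committing animals.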